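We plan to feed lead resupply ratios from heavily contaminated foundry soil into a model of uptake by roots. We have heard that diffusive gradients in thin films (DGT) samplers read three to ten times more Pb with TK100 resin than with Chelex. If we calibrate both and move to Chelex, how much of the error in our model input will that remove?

First run both samplers in stirred, pH-buffered Pb standard, and divide out each one's calibration factor, b = measured/known.

Assume that effects multiply, so the measured resupply ratio is R = Rtrue × b × s, where s is the resin's effect on soil. Calibration removes b, and an offset could explain a threefold gap. Any remaining gap is s(TK100)/s(Chelex), probably reflecting acidification, which pH at each face can check.

Switching removes that difference, but Chelex's s is not proven to equal 1, so the fraction of error removed is unknown. Model with calibrated Chelex values as your best estimate.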